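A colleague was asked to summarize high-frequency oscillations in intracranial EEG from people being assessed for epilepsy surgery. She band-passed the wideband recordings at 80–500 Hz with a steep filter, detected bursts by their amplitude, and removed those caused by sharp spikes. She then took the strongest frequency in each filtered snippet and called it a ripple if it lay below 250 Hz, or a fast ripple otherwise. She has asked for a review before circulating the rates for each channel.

Measure every event's peak again on the unfiltered recording, searching below 80 Hz as well as above. A short burst has a broad spectrum, so strong gamma activity can trigger the detector however steep the filter is. It passes spike rejection because it really oscillates. Her filtered snippets have lost the true peak, and background normalization would not correct the labels.

She should proceed as follows.

1. Cut one second of raw signal centered on each detection. Keep the filtered trace only for its Hilbert envelope, which gives the timing.
2. Apply a Stockwell transform, a sliding Fourier transform with a Gaussian window of standard deviation 1/f seconds at frequency f. Take the power spectrum at the envelope maximum.
3. Locate the high-frequency peak between 60 and 500 Hz, dealing with line noise first if the mains runs at 60 Hz. Look above 500 Hz too, where peaks suggest sharp artifacts.
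4. Find the minimum between 40 Hz and the peak, then the nearest local maximum below that trough. Throughout the envelope's half-maximum width, require trough power below 0.8 times peak power, and peak power above 0.5 times the lower maximum. These thresholds have little validation, so calibrate them on visually reviewed events using her own power scale.
5. Report separate channel rates for gamma (below 80 Hz), ripples (80 to under 250 Hz) and fast ripples (250–500 Hz). Check for second peaks, since ripples and fast ripples can coincide.
6. Plot each patient's peak frequencies. If they pile up or stop abruptly at the floor, lower both search floors as line noise allows. Check borderline cases against raw cycle spacing.

Something like a fifth of detections could prove to be gamma, though she must measure her own fraction. She should retain them, because they may still mark epileptic tissue, and excluding them has not been shown to improve localization.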